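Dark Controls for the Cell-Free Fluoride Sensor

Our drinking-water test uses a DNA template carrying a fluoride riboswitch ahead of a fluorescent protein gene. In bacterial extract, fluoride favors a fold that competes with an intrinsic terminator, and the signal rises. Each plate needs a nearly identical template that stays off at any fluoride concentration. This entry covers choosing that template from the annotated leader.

1. Locate terminator pairs whose 5′ bases also join the antiterminator, since swapping these partners disrupts switching.
2. Accumulate swaps singly from each end separately. Even four near the loop can cause leakage with pairing, GC content and U-tract preserved.
3. Retest every template, including wild type, with the aptamer and upstream antiterminator strand removed but the whole terminator retained. This reveals your own limit, which matters because the four-swap figure comes from one terminator.
4. Choose the smallest mutant that stays dark with and without fluoride and terminates normally alone, because it has lost only antitermination.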